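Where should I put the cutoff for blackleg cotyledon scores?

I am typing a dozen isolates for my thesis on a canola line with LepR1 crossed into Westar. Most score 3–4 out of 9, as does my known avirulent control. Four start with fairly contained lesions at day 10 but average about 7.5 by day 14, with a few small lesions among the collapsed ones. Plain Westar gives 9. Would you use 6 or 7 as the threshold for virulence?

Neither number can sort those four on that host. Lesion size depends on the rest of the plant's genome as well as its R gene, and Westar can let an avirulent isolate reach about 8 when the same gene in Topas would hold it to 3 or 4. Other avirulent isolates stay low on both, which is how your control can look perfect on an unreliable line.

Late collapse and mixed lesions hint at weakly expressed resistance, though they do not prove it. Switching to day 10 is no cure, because avirulent isolates can already be past 6 by then.

What settles it is changing the host. Sow verified Topas LepR1 and ordinary Topas, and inoculate eight seedlings of each per isolate, giving about 32 lesions. Include several avirulent references and a virulent one to locate your threshold, and read on both days. Ordinary Topas should pass about 8, or the run needs repeating. An isolate clearly restricted by Topas LepR1 is avirulent, whereas one that damages both lines about equally is virulent.

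Meanwhile, write "undetermined". Too few isolates have been examined to treat my figures as more than a guide.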